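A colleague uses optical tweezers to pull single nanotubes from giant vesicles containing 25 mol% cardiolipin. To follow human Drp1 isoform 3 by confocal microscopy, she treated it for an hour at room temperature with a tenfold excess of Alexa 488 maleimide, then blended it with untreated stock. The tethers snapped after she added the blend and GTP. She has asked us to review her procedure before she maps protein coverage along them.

Most people would start as she did, by checking that the blend cuts. Yet the untreated stock could break those tethers unaided. This Alexa treatment essentially eliminates lipid-stimulated GTPase activity and can impair binding, so her maps may miss functional scaffolds.

She should test the labeled protein by itself against wild type. Using malachite green, she should measure hydrolysis at 37 °C with 1 µM protein and 1 mM GTP, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. A ratio near one disqualifies the probe, and absolute rates also matter. The probe alone must also stay on tubes after ten minutes and a wash.

One workable replacement is C-terminal mEGFP-tagged Drp1 mixed with unlabeled protein at 0.5 µM each, although GFP at either end costs activity. BODIPY-FL iodoacetamide can spare stimulation but may cause aggregation. Experience differs between labs, so she should put any replacement through both tests, then compare cutting with unlabeled Drp1 at matched tether radii.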